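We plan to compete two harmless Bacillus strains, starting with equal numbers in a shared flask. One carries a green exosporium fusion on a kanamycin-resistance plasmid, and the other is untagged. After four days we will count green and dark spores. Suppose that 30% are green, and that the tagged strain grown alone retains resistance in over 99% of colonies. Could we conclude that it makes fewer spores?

**Best answer:** Your argument uses possession of a construct to vouch for its end product. Whenever further steps separate the two, possession overstates success. Gene editors meet this when an independently driven reporter lights up cells that make almost none of the corrective protein delivered with it.

Your resistance test is that reporter. It says nothing about whether the fusion was expressed and fixed to the spore. Every tagged spore that stays dark gets credited to the competitor, so even a tie could look like defeat.

You therefore couldn't draw that conclusion. Plasmid-borne exosporium fusions can leave many spores dark with retention above 99%, and nobody has established why. Use a single chromosomal copy at the amylase locus, which should be fainter but label over 90%. Score a few hundred spores of that strain alone, picked in brightfield and judged against untagged spores, to measure its labeled fraction before interpreting the mixture.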